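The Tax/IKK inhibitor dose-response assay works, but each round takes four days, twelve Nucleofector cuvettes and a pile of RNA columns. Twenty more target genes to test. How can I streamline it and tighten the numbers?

The biggest gain is to stop transfecting each dose separately. Nucleofect only as many cuvettes as you need for cell numbers, pool them, let them recover for two to four hours, and split into a 96-well plate containing the inhibitor. Every dose then shares one transfection, removing what is probably your largest source of scatter. Prepare an empty-vector pool alongside.

Start with 100,000 viable cells per well, eight threefold doses and triplicate wells, with constant DMSO and your established treatment time. Replace the columns with a direct lysis RT-qPCR kit such as Cells-to-CT, washing the cells and staying within its input limit. Compare it once against column RNA, and use 96-well magnetic bead purification if weak transcripts suffer.

Make one cDNA preparation per well, enough for all twenty genes, and run 5 to 10 µL reactions in 384-well plates. Primer plates prepared in batches and frozen save a lot of pipetting. First test every gene with just empty vector, Tax plus DMSO and Tax plus the highest nontoxic dose, then run full curves only for responders. Leftover RNA from earlier rounds may let you do this today.

For tighter numbers, check that primer efficiencies are 90 to 110% and normalize to two references shown to be stable, such as TBP and RPLP0. Include Tax itself, a known target such as NFKBIA, and a parallel viability plate. Keep each gene's whole curve on one qPCR plate, and favor three independent transfections over extra technical replicates. Fit four-parameter curves to each experiment and summarize the log IC50 values with confidence intervals.

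In T cells, IKK inhibition can lower Tax protein even with steady mRNA, making a gene look NF-κB-dependent when it simply needs Tax. This may not happen in every system, so before scaling up, blot Tax across your doses at the usual harvest time. If it holds, carry on. If it falls, titrate Tax plasmid down in uninhibited cells, keeping total DNA constant, and compare each gene's induction at matched Tax protein.

If this will run for months, a doxycycline-inducible Tax line takes several weeks to make but eliminates nucleofection. If the gene list keeps growing, get a quote for NanoString or multiplexed 3′ RNA-seq, which may cost less than the qPCR once labor is counted.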